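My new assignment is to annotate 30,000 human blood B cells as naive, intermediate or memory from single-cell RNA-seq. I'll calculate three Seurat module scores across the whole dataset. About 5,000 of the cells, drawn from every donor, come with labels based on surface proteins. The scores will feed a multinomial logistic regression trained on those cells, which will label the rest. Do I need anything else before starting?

The usual approach is to take each cell's highest module score, and its flaw is that lists carry different offsets, so memory can win in all three states. That would call for Adjusted Neighborhood Scoring, with controls matched to each marker's expression. But my labels will come from a classifier trained on independently identified cells. Its fitted intercepts absorb constant offsets, so it doesn't matter which raw score is largest. I'll keep the Seurat scores, validate on held-out donors as usual, and apply the classifier.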